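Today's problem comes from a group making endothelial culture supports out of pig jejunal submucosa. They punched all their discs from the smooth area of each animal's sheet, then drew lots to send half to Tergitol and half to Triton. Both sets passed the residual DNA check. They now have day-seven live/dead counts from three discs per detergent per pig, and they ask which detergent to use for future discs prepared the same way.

The usual approach is a comparison paired by pig, and its weakness is that sharing an animal does not guarantee sharing a material. Jejunal submucosa has a smooth region running beside a wrinkled one. Give each detergent its own lengthwise strip, and you may give each its own region. Smooth tissue can have an advantage of some forty points in endothelial viability at a week, which can make the poorer detergent win even when DNA, collagen and histology match.

But look at where these discs came from. Every one was smooth, and chance decided its treatment. Region cannot explain a gap between these groups, so the ordinary paired analysis is right.

Average the three discs for each detergent within each pig. Subtract Triton from Tergitol, giving one difference per animal. Report the mean difference with its confidence interval: the mean plus or minus t times the standard error, with degrees of freedom one fewer than the number of pigs. If the interval clearly favors one detergent, choose it for these smooth discs. Nothing needs repeating.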